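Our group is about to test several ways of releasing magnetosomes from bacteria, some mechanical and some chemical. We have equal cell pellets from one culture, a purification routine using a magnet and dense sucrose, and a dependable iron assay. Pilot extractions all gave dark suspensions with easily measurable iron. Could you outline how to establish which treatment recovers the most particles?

Most people would assay each purified suspension and choose the highest iron value. That can select the treatment that breaks the fewest cells. Surviving bacteria respond to the magnet and can pass through even 60% sucrose, each carrying roughly two to four times as much iron as its crystals alone contain.

Build the experiment around cell counts. Stain samples taken before and after every treatment with a DNA dye that enters intact cells, and record the proportion left unbroken, u. The expected ratio of measured iron to free magnetosome iron is 1 + ku/[f(1 − u)]. Unless you have measured them, vary the magnetite fraction of cell iron, f, from 0.25 to 0.45, and the recovery of cells against free particles, k, from 0 to 1. Nine-tenths lysis can inflate a result by up to about 45%. Declare no winner on a margin inside your calculated range.

That range comes from a mass balance with little direct testing, so also inspect many wide electron microscopy fields and reprocess anything containing cells. With near-total lysis and clean products, you can rank by iron.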